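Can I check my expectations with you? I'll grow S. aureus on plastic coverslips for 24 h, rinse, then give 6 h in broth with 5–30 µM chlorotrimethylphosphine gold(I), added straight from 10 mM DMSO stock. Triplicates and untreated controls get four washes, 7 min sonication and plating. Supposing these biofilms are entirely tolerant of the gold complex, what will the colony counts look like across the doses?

If the gold does nothing to these biofilms, we need to ask what else changes with dose, and the first candidate is DMSO. From a 10 mM stock, 5 µM is a 2,000-fold dilution and 30 µM is about 330-fold, giving 0.05% to 0.3% solvent. Inhibiting S. aureus takes roughly several percent, and killing takes more, so we are at least tenfold short. Traces of DMSO might nudge biofilm formation, but even halving our count would mean stripping half an established biofilm in six hours, which is implausible at this level.

Next we can consider carryover, since cells dispersed by sonication may lose their tolerance. If each wash leaves a generous tenth of the liquid behind, four washes take 30 µM down to roughly 3 nM, before any dilution for plating. Some gold may remain bound to the biofilm, but it is unlikely to supply an inhibitory free concentration once diluted.

Finally, six hours in fresh broth allows growth, so controls could pull ahead if treated cells survive without dividing. A 24-hour biofilm is already dense and grows slowly, though, and cells shed into the broth are washed away. We might see a small offset, roughly a few-fold at most, compared with the orders of magnitude expected from real killing.

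We should therefore expect essentially flat counts from 5 to 30 µM, at or near the untreated level, with ordinary scatter from washing and sonication. The DMSO should not create a false dose response.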